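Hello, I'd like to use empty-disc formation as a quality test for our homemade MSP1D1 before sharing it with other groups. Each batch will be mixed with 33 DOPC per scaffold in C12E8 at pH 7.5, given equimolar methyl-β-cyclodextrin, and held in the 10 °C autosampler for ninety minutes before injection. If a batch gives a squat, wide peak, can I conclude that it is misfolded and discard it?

Your test judges one ingredient by the outcome of an assembly that is started suddenly and kept cool. In such a process, the product may reflect how fast the parts could move as much as whether they were sound. If the driving step outpaces their rearrangement, good parts make poor structures.

In your vial the driving step is the binding of C12E8 by cyclodextrin, and lipid exchange is probably what falls behind. With these very ingredients, cooler assembly lowers and widens the peak and shifts it earlier. The test would therefore be biased towards failure, and you could throw away healthy scaffold.

Although DOPC is well above its transition at 10 °C, it needs more warmth to form discs efficiently by this route, and you can't rely on ninety minutes to make up the difference. Put each 100 µl mixture in a 30 °C block for 5 minutes, add the cyclodextrin, mix at once and leave it there for 10 minutes, by which time yield levels off. Then chill it, clarify it and move it to the autosampler. Compare absorbance peaks at 280 nm with a trusted batch treated identically, and question only those batches that still look poor.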